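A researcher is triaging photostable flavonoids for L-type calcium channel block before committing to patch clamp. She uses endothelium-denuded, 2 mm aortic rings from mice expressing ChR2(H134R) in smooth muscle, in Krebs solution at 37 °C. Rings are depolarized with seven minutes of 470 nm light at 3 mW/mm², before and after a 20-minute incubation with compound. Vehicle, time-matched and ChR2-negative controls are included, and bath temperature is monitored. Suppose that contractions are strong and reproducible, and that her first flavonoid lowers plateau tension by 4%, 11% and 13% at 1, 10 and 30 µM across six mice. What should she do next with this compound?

The inhibition is small and appears to level off, since tripling the concentration from 10 to 30 µM adds only two percentage points. That could mean a weak compound, or an effective blocker acting on a small share of the contraction. The decision turns on whether this assay can distinguish them.

Several explanations can be set aside. Rundown, solvent effects and heating are addressed by the controls and temperature monitoring. Photodegradation is unlikely for a photostable compound. Most flavonoids absorb weakly at 470 nm, and any shading would exaggerate inhibition rather than conceal it. Limited solubility could flatten the top of the curve, but would not establish how much inhibition was available to detect.

What remains is the source of the calcium. ChR2 depolarizes the muscle and thereby opens L-type channels, but it also conducts calcium and a good deal of sodium. Over seven minutes in cells this small, sodium loading could reduce or reverse calcium extrusion by the sodium-calcium exchanger, while sustained depolarization partly inactivates L-type channels. Store release and calcium sensitization could support tension too. A strong, reproducible plateau therefore need not depend mainly on her target. ChR2-negative rings show that the response requires the opsin, but none of her controls shows what complete L-type block looks like. If that ceiling is near 15%, this flavonoid could be quite effective.

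She should hold the compound and run a maximally effective L-type blocker through the identical light protocol before rejecting it or patching. Verapamil at 10 µM is suitable, whereas nifedipine risks degradation under blue light. As one precaution, she should confirm in those rings that it suppresses a high-potassium contraction. If verapamil removes most of the light plateau, the flavonoid is weak and can be dropped. If it also removes only a small fraction, the flavonoid should be ranked using potassium contractions instead. A low ceiling is a credible risk rather than an established fault, but I am confident that 13% cannot yet justify rejection.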